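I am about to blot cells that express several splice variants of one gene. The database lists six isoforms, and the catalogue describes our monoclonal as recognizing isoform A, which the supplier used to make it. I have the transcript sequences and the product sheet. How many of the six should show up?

The natural first guess is isoform A alone, but that can predict too few. Separate names may denote identical proteins, and different proteins may share part of a spliced tail. Translate all six transcripts, merge identical products, and align each against the entire immunogen, asking the supplier for its exact boundaries. Expect detection wherever the whole immunogen is present. Partial matches remain possible positives, so express those individually with tags and probe with both the monoclonal and an anti-tag antibody. A band carrying only tag signal identifies an isoform your monoclonal misses.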